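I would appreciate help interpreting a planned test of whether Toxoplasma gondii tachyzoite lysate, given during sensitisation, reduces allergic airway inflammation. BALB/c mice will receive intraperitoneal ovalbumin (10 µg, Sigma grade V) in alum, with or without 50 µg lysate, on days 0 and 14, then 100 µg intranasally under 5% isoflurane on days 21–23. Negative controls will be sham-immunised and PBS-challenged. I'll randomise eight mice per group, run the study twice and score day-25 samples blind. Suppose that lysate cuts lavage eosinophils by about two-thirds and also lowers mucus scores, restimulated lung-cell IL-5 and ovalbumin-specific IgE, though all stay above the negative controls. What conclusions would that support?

Those results would support the conclusion that tachyzoite lysate, given during sensitisation, substantially but incompletely reduces allergic airway inflammation and the accompanying type 2 response to ovalbumin in BALB/c mice.

The readouts reinforce one another. Fewer eosinophils and less mucus show milder airway disease, while lower recall IL-5 and specific IgE point to weaker allergen-specific Th2 immunity. Randomisation, blind scoring and agreement between two runs would make chance or scoring bias an unlikely explanation.

You might wonder whether PBS challenge gives too clean a baseline, since intranasal ovalbumin, which can carry endotoxin, may irritate unsensitised airways. However, three doses ending two days before sampling would produce, at most, mild and mainly neutrophilic inflammation in naive mice. That is too little time for a primary response to generate substantial eosinophilia, specific IgE or recall IL-5. More importantly, your conclusion rests on comparing two sensitised groups that receive the identical challenge, so any direct irritation is shared and cannot account for the two-thirds reduction.

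Because the lysate accompanies both immunisations, the finding concerns prevention, and it does not address treatment of established allergy. A shift towards Th1 immunity or increased regulatory activity could each explain it, and these measurements do not distinguish them. You can report that co-administered lysate attenuates allergic sensitisation and the subsequent airway inflammation, with values above the negative controls showing that protection is partial.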